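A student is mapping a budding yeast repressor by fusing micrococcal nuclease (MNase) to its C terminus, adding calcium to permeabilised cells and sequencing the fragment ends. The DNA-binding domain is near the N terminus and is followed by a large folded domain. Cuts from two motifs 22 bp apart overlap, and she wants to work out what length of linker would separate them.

Every cut reports where the nuclease touched DNA, starting from the tagged terminus. Let that terminus lie a distance d from DNA, and let linker plus enzyme reach r. Cutting requires r ≥ d, so reducing r can abolish it. A flexible tail adds its own reach t, and when t dominates r + t, trimming changes little. She should therefore keep the established linker of about 33 residues and try tagging the N terminus. This geometry is plausible but unproven, so any shorter version needs testing beside the long one.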